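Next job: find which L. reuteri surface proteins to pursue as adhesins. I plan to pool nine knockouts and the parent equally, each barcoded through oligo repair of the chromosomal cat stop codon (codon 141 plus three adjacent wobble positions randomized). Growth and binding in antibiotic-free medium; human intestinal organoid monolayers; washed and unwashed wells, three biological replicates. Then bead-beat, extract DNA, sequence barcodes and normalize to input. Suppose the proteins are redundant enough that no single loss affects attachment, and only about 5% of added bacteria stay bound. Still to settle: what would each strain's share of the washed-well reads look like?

Each strain's share of the washed-well reads depends on its starting share, its growth, its probability of staying bound and the recovery of its barcode. If attachment is equal, the 5% retention applies to every strain and cancels from the proportions.

The barcode deserves a look because it is not entirely silent. Randomizing codon 141 can change an amino acid in chloramphenicol acetyltransferase, so strains could differ in resistance. However, the enzyme is cytoplasmic, has no role in attachment and is not needed in antibiotic-free medium. Moving a strain from 10% to 5% by growth alone would take about one lost doubling, far more than one substitution in a dispensable enzyme is likely to cost during a short assay. Differences arising before pooling are removed by input normalization, and later growth differences would appear in the unwashed wells. A few changed bases inside an otherwise identical amplicon should barely affect PCR.

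Washing could also create a sampling bottleneck. With an illustrative million bacteria per well, though, about 5,000 of each strain remain, giving roughly 1 to 2% relative counting error. Serious scatter would require only tens of bound cells per strain.

Extraction could favour mutants with altered envelopes, but bead-beating is fairly indiscriminate, and any consistent lysis bias cancels when the input is processed in the same way.

Each of the ten strains should therefore make up about 10% of the washed-well reads, matching the input and unwashed wells, with normalized ratios near 1. The parent should be no more abundant than the knockouts. This flat profile would show that no single protein is required under these conditions, without excluding any as an adhesin. Choosing among redundant candidates would then require combined knockouts or expression of each protein in a poorly adhering host.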